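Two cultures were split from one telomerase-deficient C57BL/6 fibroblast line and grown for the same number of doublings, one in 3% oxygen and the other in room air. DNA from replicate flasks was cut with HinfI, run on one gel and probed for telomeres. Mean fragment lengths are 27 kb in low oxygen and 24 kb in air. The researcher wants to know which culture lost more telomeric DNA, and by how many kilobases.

**When do mouse fragment lengths need correcting?**
They need it when the goal is an absolute repeat length, especially for comparison with human cells. Mouse HinfI fragments contain about 10 kb of subtelomeric DNA, so a mouse line can run level with a human one while having far fewer repeats. In that case, one regresses mean length on telomeric signal across equally loaded mouse samples and subtracts the intercept.

**Does this comparison need that treatment?**
No. Both cultures come from one line and were cut with one enzyme, so they share the same average subtelomeric length, S. The question concerns only their difference, and (27 − S) − (24 − S) equals 3 kb whatever S may be. A calibration series would leave the answer unchanged.

**How should the result be stated?**
The researcher should subtract the means as usual and report that the cells in air lost about 3 kb more, with uncertainty taken from the replicate flasks. The values of 27 and 24 kb can appear as measured, labeled as mean terminal restriction fragment lengths.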